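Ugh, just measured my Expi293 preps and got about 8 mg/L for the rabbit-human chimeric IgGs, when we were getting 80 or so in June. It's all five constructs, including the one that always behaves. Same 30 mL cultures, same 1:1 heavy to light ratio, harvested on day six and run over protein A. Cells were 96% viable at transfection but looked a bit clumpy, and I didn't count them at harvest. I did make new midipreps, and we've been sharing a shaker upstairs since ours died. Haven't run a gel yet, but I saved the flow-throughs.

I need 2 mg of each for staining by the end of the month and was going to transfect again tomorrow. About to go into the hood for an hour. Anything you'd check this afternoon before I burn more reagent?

I'd check the shared shaker first, and hold off on the full transfection tomorrow. A tenfold drop across all five, with clumpy cells, best fits poor culture conditions, with the new midipreps a close second.

Before going into the hood, put an independent thermometer in a flask of water on that shaker. You want 37°C, about 8% CO2, good humidity and roughly 125 rpm for a 19 mm orbit, 120 for 25 mm or 95 for 50 mm. Ask whether anyone changes the speed or leaves it stopped. If conditions are off, move the cells or correct the settings.

Afterwards, run the flow-throughs and eluates on a nonreducing gel, with any saved supernatant and a known IgG at 80 mg/L. A comparable IgG band in the flow-through means capture failed, so reload it onto fresh protein A and you may recover what you need. Little IgG there points to expression, unless it stayed on the column, so check that your elution buffer is around pH 3.

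Run the midipreps on agarose too, and measure them with a dye-based assay, since RNA can inflate NanoDrop readings and leave you underdosing DNA. Remake poor preps with an endotoxin-free kit. Count your cells as well. They should double about every 24 hours, and if they're slow or beyond roughly passage 30, thaw a vial today, since recovery takes a few passages.

Tomorrow, transfect only your reliable construct, comparing June DNA, if any remains, with new DNA at 1 µg/mL and 3 million cells/mL. Duplicate the pair in another shaker if possible, add enhancers at 18 to 22 hours, and compare titers on day three or four.

At June's yield, 30 mL gives only 2.4 mg, so plan on 60 mL each once this is fixed. At today's yield you'd need about 300 mL each, which is your fallback. Start that at least ten days before the deadline.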